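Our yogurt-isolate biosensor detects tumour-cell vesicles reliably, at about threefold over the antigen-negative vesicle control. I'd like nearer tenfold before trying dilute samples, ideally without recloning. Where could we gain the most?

My best bet is background reduction, since cutting it by 70% at the same signal gets you to tenfold. First run a no-vesicle blank. If the negative control is well above it, start with step 1. If they match, go to steps 2 and 3.

1. Reduce sticking with 1 to 2% BSA, an extra quick wash and a vesicle titration. Also try 50 mM methyl-α-D-mannopyranoside during binding, unless your receptor recognizes mannose, since bacterial lectins may bind vesicle glycans despite BSA. It may not suit your isolate, so check that background falls while target signal holds. If you use dye, clean up the vesicles and check a dye-only control.
2. Raise receptor display by varying harvest time and any inducer, checking by tag staining. Keep cultures near neutral pH, since acid can damage receptors.
3. Improve the readout with a brighter, far-red label if it is fluorescent, and wash away autofluorescent medium.

For dilute samples, try five to ten times fewer bacteria and a longer incubation, so each cell captures more vesicles.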